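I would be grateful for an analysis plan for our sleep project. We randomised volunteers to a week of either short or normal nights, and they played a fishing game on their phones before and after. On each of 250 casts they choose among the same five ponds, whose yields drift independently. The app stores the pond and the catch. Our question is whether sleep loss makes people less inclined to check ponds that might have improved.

The most important decision is how you model repetition. People return to ponds they used several casts ago, whatever they caught. Those ponds are also the least uncertain, so with the customary bonus for only the last choice, leftover habit looks like uncertainty avoidance. If sleep loss loosens habit, a true drop in checking could be cancelled in your estimate.

1. Track each pond's expected catch μ with a Kalman filter.

2. Give every pond a choice trace that begins each game at zero. After each cast, multiply all traces H by 1 − α and add α to the chosen pond's trace. Estimate α between 0 and 1. Small values mean long memory, and 1 restores the last-choice bonus.

3. Let U be the number of distinct other ponds fished since this one was last used. It runs from 0 to 4, with untried ponds set to 4.

4. Using values from before the cast, set P(i) ∝ exp[β(μ_i + φU_i + ρH_i)]. Here β is consistency, φ is directed exploration and ρ is habit strength.

5. Estimate hierarchical before-to-after changes in β, φ, ρ and logit α, allowing each to differ by group. Both habit parameters need this freedom, because sleep could alter strength or duration. Your answer is the group difference in the change in φ.

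6. Within each condition, cross-validate four models, pairing the trace or last-choice bonus with the count or Kalman uncertainty. The count can do as well or better, but it is only a provisional default.

7. Regress choices on several lags of choices and catches, looking for repetition beyond lag one. If α is near 1 throughout, the simpler bonus suffices.

8. Test parameter recovery, including simulations where only ρ or α changes. These should yield no shift in φ.

Evidence that the trace changes treatment conclusions is thin, and the direction could differ here. Report the effect under all four models, noting that φ's units depend on the bonus.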